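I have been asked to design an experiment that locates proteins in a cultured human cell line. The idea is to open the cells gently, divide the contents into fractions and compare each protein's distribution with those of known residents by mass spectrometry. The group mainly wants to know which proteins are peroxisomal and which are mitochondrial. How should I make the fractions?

First I'll pilot finely stepped differential centrifugation, blotting every fraction for mitochondrial, peroxisomal, endoplasmic reticulum, lysosomal and endosomal markers. A gradient is tempting, but in gently lysed osteosarcoma cells, sequential pellets separate my pair better than 8–18% iodixanol, although that gradient still distinguishes them and resolves more overall. My line needs checking because results vary between labs; in mouse liver, pelleting followed by denser iodixanol works well. I'll commit if both organelles separate reproducibly from each other and the remaining markers. Otherwise, I'll pilot that denser combination.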